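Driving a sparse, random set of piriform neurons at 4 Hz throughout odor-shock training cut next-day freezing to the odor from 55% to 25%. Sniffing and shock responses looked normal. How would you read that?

My best bet is that the stimulation became part of the cue. Mice can learn to fear activation of a random piriform ensemble, so yours may have learned odor plus stimulation, making odor alone a poor match at test. Alternatively, the artificial signal overshadowed the odor, or disrupted learning by adding spikes out of step with breathing. Normal sniffing and shock responses argue against poor sampling or analgesia, but don't separate these.

Test odor alone, stimulation alone and both together, in a neutral context and the training context, with both orders counterbalanced. Recall may need the stimulated state and the original surroundings together. This varies between manipulations and may not hold in piriform, so check in each context whether freezing rises with stimulation and falls afterward, remembering that context fear can mask a rise. If only the combination restores freezing to about 55%, they learned a compound cue or the memory depends on that state. Strong freezing to stimulation alone suggests overshadowing. Low freezing to all three in both contexts favors impaired learning. Your existing mice can give a first look, though extinction makes a fresh cohort cleaner.

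Include opsin-negative mice given identical light, since visible flashes can also become a cue, and a group stimulated only between trials to check for lingering effects. For now, you can say that stimulation during training reduced later odor freezing, but not that it blocked memory formation. Any claim about 4 Hz itself needs a comparison with irregular pulses matched in number.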